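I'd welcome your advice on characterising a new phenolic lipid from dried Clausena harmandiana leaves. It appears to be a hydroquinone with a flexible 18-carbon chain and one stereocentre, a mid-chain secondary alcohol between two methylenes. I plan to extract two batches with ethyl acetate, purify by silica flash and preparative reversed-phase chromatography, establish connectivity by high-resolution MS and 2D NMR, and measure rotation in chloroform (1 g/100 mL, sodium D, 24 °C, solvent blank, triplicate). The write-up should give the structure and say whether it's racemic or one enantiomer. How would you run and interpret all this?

Ordinarily, I'd take a measurable rotation as enantiomeric excess and zero as suggesting a racemate. But this carbinol sits between two nearly identical chains, so even a pure enantiomer may barely rotate light. A specific rotation of roughly 0.5 would give only 0.005° in a 1 dm cell, near many polarimeters' limits. Triplicates won't rescue that.

I'd keep MS and NMR for connectivity, using fragmentation to locate the hydroxyl. Then I'd protect the phenols, attach a chiral reagent suited to remote differences, such as an Ohrui–Akasaka acid, and compare both batches by HPLC with a racemic standard made by oxidation and reduction. Zero rotation alone leaves the stereochemistry undetermined.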